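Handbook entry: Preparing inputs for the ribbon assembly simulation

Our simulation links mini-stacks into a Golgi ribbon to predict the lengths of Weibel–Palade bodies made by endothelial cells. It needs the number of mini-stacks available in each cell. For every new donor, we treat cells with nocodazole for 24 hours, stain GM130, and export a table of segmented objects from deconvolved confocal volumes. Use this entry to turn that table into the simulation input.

1. Measure each object's length, L, because about half the objects may be two joined mini-stacks.
2. Assign n = max(1, round(L/l)), since length reflects stack number. Use a single-stack length of l = 0.6 μm until it is calibrated locally.
3. Enter Σ n for each cell. Counting rows could leave the simulated ribbon a third short of stacks, with 1.5 times too much material assigned to each.
4. Check some long objects by super-resolution and record the paired fraction, because findings elsewhere are mixed and pairing may not hold for your culture.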